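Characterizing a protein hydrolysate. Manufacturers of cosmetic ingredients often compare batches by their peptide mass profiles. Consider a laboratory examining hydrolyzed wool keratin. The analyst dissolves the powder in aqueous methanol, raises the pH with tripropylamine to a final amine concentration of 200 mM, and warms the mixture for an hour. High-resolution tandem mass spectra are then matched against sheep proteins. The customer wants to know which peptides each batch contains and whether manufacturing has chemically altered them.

The natural assumption is that a tertiary amine changes only the pH, so that any modification must come from the factory. However, trialkylamines can contain their corresponding aldehydes, even when newly purchased, distilled or used in dry solvent. These react with peptide N-termini with loss of water. The resulting Schiff bases add 12.000 Da with trimethylamine, 26.016 Da with triethylamine and 40.031 Da with tripropylamine.

Begin by assessing the risk. Aldehyde concentration equals amine concentration multiplied by the aldehyde fraction. Taking 0.05–0.07% as an approximate, indirectly derived fraction, 200 mM tripropylamine contributes 100–140 µM propionaldehyde. Set this against the peptide concentration, treating it as a measure of exposure only. Aged aqueous stocks may contain more.

Next, tie up the aldehyde before it can reach the sample. Blend n-propylamine into the reagent at 7–9 mol% of the tripropylamine, equivalent to 14–18 mM in this mixture. Allow 20 minutes at room temperature, and only then introduce the hydrolysate. This is the most useful precaution, although workflows with amine-reactive labels may need a different base because the scavenger also reacts with the label.

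When interpreting spectra, permit both unmodified peptides and a variable N-terminal gain of C₃H₄. A doubly charged adduct sits about 20.016 above its parent in m/z. Accurate mass establishes the composition, while heavier b ions and unaltered y ions establish the position. Lysine is a possible but less well supported site.

Finally, demonstrate the origin. Analyze one batch with raw reagent, with scavenged reagent and with no tripropylamine. A laboratory artifact should occur only in the first. A fourth portion given authentic propionaldehyde serves as the positive control. The reagent itself is best examined by headspace GC-MS, since proton NMR may overlook traces and Schiff's test gives only a qualitative, pH-dependent color.

Present knowledge rests mainly on a few peptides in molar amine. Conversion in dilute solutions may be slight, and workup can reverse some of it, although adducts can persist through acidic chromatography. Each laboratory should therefore measure their abundance in its own procedure.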